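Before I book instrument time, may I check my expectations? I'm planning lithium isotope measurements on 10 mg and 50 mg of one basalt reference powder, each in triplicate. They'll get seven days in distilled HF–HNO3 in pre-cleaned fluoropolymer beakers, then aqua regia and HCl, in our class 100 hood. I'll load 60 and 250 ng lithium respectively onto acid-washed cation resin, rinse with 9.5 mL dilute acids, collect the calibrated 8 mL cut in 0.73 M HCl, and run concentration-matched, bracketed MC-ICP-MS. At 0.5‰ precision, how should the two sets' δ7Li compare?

Both sets come from one powder, so a difference would have to arise mainly during preparation. Stray lithium would affect the 60 ng load about four times as much as the 250 ng load. Even a blank differing from basalt by 50‰ would need to contribute roughly 0.8 ng to separate them by 0.5‰. Distilled acids, cleaned resin and a class 100 hood typically give blanks of roughly tens of picograms, producing shifts below 0.1‰. Contamination is therefore unlikely to matter.

The larger load also carries more matrix, which could bring lithium off the column earlier. Because ⁷Li elutes first, losing around 1% from the leading edge could approach the stated precision. A calibrated 8 mL cut should contain the peak, however, and checking the adjacent fractions from a 50 mg portion would confirm that the calibration covers that load.

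The two sets should agree within 0.5‰, both matching the reference value, with no resolvable dependence on sample mass. Concentration matching removes the difference in signal intensity, so the smaller load simply provides less solution for repeat measurements. Booking on that expectation is reasonable.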